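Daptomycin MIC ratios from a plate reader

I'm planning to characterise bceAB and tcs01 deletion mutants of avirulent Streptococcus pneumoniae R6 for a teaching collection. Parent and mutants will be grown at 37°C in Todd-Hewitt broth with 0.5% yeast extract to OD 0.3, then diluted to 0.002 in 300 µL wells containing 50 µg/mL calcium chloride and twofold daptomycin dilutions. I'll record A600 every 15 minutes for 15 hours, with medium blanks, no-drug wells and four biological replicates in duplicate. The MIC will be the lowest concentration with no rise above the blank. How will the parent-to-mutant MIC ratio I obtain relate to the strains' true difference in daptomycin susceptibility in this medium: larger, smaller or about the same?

Let's write each measured MIC as the strain's true value multiplied by an assay factor. When we divide parent by mutant, a shared factor cancels, so we are looking for something that treats the strains differently.

We can start with calcium, which daptomycin needs. Calcium chloride at 50 µg/mL supplies about 18 µg/mL calcium if anhydrous, or 14 as the dihydrate, on top of the broth's contribution. Standard testing uses 50 µg/mL of the ion itself, so our absolute MICs may run high. But all strains see the same calcium, and we are asking about susceptibility in this medium. Even if a deletion changed the calcium dependence, that would be part of the true difference here.

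Next we consider growth and autolysis. A mutant that grew slowly or lysed early could look inhibited at a single final reading, inflating our ratio. Here we read every 15 minutes and count any rise, so a culture that grows and then lyses still scores as growth. From 0.002, we need roughly five doublings to get an obvious signal, which takes R6 around three or four hours. A mutant would have to be several times slower to vanish from a 15-hour record, and the no-drug wells would reveal that. Longer lags near the MIC might occasionally move a borderline well by one step, but starting every strain from the same exponential-phase density gives us little reason to expect a consistent bias.

Finally, twofold dilutions round each MIC upwards by a different amount. That can move the ratio either way by less than twofold, so a true 1.5-fold difference could read as one or two.

We should therefore obtain about the same ratio as the true one in this medium, within roughly one dilution step. A fourfold or greater difference should show clearly, while twofold or less would need finer concentration spacing.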